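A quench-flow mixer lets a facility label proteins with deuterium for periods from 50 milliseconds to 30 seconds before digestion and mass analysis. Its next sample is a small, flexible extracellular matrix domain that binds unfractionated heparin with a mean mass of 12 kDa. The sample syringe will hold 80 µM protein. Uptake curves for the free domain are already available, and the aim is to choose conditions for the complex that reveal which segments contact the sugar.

The design follows from what contributes to a peptide's mass. Imagine three populations: free protein, protein bound only at its preferred site, and protein making additional contacts in crowded assemblies. Call their uptakes F, B and C, and let b and c be the fractions in the last two. Assuming equal recovery, mean uptake is

D = (1 − b − c)F + bB + cC.

The measured protection is therefore

F − D = b(F − B) + c(F − C).

The first term carries the footprint. The second can affect almost any peptide, because a long chain binds several proteins rather indiscriminately and may promote aggregation. Such material can also yield fewer peptides. An occupancy calculation ignores c, yet that term can dominate even at equimolar heparin. Faster mixing does not help, since the assemblies already exist in the syringe.

We therefore accept incomplete binding in the hope of keeping c small. The algebra cannot supply the ratio. Five proteins per chain is a starting value with thin support and mixed results across laboratories, so test it as follows.

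1. Convert the ratio r into a dose. Chains in µM equal P/r for protein concentration P, so heparin in mg/mL equals PM/(1000r), with M in kDa. Here, 5:1 requires 0.192 mg/mL and 2:1 requires 0.48 mg/mL. Include protein alone.

2. Establish binding in the labeling buffer, for instance by a size-exclusion shift.

3. Deuterate every mixture at several times up to 30 seconds. F and B converge as exchange finishes, so a small b may be visible only early.

4. Compare coverage, uptake and envelopes. A mean conceals separate populations, so examine bimodal peaks individually.

5. Select the lowest dose giving reproducible local protection with good coverage. Decrease it for global protection or peptide loss, and increase it stepwise for no effect.

6. Favor positively charged regions that respond first and strengthen with dose, and confirm them by mutagenesis. Because b may be small, an unchanged segment could still be a contact.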